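One thick vessel in a fluorescent skin image can emerge from tracing software as a whole mesh. The software learned on chick membranes and eye photographs, and, possibly because the width and texture are unfamiliar, it greatly overcounts branches while getting total length about right.

Crystallinity in poly(lactic acid) is calculated using a reference heat that depends on crystal form. The pure polymer's form can be inferred from its crystallisation temperature, but polyethylene glycol lets the ordered form grow colder. The old rule then selects too small a reference and inflates the answer.

Both tools carry their original subjects' properties into material that differs.

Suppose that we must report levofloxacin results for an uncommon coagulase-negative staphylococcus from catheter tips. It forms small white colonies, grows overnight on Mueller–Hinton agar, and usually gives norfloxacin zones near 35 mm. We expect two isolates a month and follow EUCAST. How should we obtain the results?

The obvious method, accepting any norfloxacin zone of at least 17 mm, would apply a group's threshold to an unusual member. Such thresholds assume a typical starting value, so a member that starts higher can fall far without being noticed. The cutoff corresponds to the trained software or the temperature rule, and this species to the skin or the blend. Its zone could halve and still pass, so we should suspect missed resistance.

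That happens in *Staphylococcus pettenkoferi*, probably because its zones are typically about 36 mm: levofloxacin-resistant isolates can give 22–25 mm. For our species, it needs checking. Plot zones against levofloxacin minimum inhibitory concentrations (MICs), using one isolate per patient, and look between the cutoff and the main cluster. Meanwhile, leave any passing zone well below the usual size pending, measure the MIC, and report values above 1 mg/L as resistant.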